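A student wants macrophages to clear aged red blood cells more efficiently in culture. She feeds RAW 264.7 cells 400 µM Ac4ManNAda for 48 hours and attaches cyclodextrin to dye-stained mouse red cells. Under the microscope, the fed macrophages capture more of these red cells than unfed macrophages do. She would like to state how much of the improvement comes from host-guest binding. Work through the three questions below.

**1. Why must she first test the tag and the sugar separately, with no cyclodextrin?**

Adamantane is not inert in these cells. Her treatment alone increases CD11b and takes CD86 and F-actin to about the levels induced by lipopolysaccharide (LPS), so her macrophages may capture more of any target.

She should compare vehicle, Ac4ManNAda, amantadine and adamantanecarboxylic acid (each up to 800 µM), and ManNAc (2 mM, since it enters poorly). Ac4ManNAc at 400 µM controls for acetylation, and 24 hours of 100 ng/mL LPS supplies a benchmark. Each marker is expressed as treated fluorescence divided by vehicle fluorescence. The soluble tags should reproduce part of the response, while ManNAc should not.

**2. How should she assess the condition of her labeled cells?**

She should measure labeling alongside growth across doses and times, since the tag may be barely detectable until the second day. Slower division can lower the MTT signal by about a third, so toxicity should be judged with equal cell numbers and a death stain.

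Before calling the cells M1, she should measure CD80, CD206, nitrite by Griess assay, and phalloidin by flow cytometry. Expect no nitric oxide response, and more F-actin even without lasting pseudopodia. Adding LPS afterward should increase both readouts. Short and long exposures also need comparing, because glucose uptake rises after 48 hours but not after one.

**3. How can she separate binding from activation, and how far can she trust the result?**

One labeled batch should receive plain red cells, cyclodextrin red cells, and cyclodextrin red cells preblocked with amantadine. Recognition equals cyclodextrin capture minus plain capture. Blocking should remove much of it, though reversible binding may leave some.

Activation equals labeled minus unlabeled capture of plain red cells. She should also see whether pretreating macrophages with amantadine increases capture with dose.

These expectations rest on one cell line and an unknown mechanism. She must check endotoxin and acetylation herself, allow for surface staining differing from permeabilized staining, and repeat the controls for other cells or tags.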